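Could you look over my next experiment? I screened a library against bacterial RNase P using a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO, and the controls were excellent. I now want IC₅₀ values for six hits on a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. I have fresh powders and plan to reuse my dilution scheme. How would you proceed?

Hold off dissolving those powders, because 10% DMSO will probably slow your new assay badly. RNase P can withstand 30% with a minihelix in high magnesium and salt, yet only about 2% under conditions like your follow-up.

First measure initial rates with the mimic in its own buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. Accept only levels that match the solvent-free rate. If your doses require more, dissolve the powders in PEG 200, aiming for 10% final. Check solubility, titrate PEG likewise, and keep solvent-free wells on every plate.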